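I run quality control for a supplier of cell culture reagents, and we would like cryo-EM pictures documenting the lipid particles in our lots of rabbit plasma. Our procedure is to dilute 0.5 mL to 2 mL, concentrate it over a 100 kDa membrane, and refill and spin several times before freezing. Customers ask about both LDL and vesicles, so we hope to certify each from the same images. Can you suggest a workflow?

Every molecule above or below a particle in the ice contributes to that particle's image. The number overlapping is roughly concentration × footprint × ice thickness, or about fourteen albumins per LDL for undiluted plasma in 100 nm ice. Your refills remove albumin only partly, while antibodies and fibrinogen stay behind. LDL can therefore be present yet lost in the speckle, and one preparation will not support both claims.

Use the concentrate to document VLDL. A satisfactory grid has thin vitreous ice with recognizable solid spheres of about 30–80 nm, however speckled the background. Bilayered vesicles near 50 nm will be sporadic. Describe 18–25 nm features as possible LDL, and never fail a lot for lacking them.

For vesicle pictures, pass a second portion through a 35 nm size exclusion column. The background will clear, but LDL and HDL will be depleted as well. For LDL, try density ultracentrifugation on a third portion.

These expectations rest on qualitative evidence and may shift in rabbit plasma. Spike purified LDL equally into buffer and your concentrate, then compare how readily you find it.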